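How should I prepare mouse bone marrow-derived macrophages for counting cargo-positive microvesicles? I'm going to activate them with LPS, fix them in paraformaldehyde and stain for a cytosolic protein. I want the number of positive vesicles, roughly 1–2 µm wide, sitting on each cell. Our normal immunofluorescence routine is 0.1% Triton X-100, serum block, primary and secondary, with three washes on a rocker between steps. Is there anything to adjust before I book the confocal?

First find out whether your vesicles stay on through staining. In stimulated J774A.1 macrophages, large vesicles come off in only 0.01% SDS plus 0.004% Triton despite paraformaldehyde fixation. Whether that extends to primary cells or to Triton alone is unknown, but your final images would give you no count of what had gone.

Skip the rocker, and add liquids down the wall of the well. Then do this:

1. Fix three activated coverslips and count vesicles by transmitted light on cells you can find again.
2. Give one PBS alone and one your normal Triton. Give the third 0.0015% SDS plus 0.0006% Triton for 8 minutes at room temperature. To make it, add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS.
3. Stain with detergent-free solutions and identical washes, then recount the same cells.

Keep your Triton if it retains the vesicles. Switch if the dilute mixture retains more and labels their interiors. If PBS loses just as many, soften your handling. Then use one procedure for every sample and report the stained counts as lower bounds.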